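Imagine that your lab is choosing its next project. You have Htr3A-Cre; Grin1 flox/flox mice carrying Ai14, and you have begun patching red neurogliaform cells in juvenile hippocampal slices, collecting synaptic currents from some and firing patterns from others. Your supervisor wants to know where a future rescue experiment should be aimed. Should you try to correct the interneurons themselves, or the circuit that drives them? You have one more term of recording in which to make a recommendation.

A red cell has recombined its reporter, but it may still have working NMDA receptors. In this cross, expect only about one in four to have no synaptic NMDA current, and about two in four to have NMDA/AMPA ratios above 1. That mixture persists from around the first postnatal week through the third. Average over it and you may halve the very effect you hope to rescue. Yet Nkx2.1-Cre gives almost complete loss with the same allele, so each driver needs its own calibration.

Start, then, by measuring every cell. Block GABA receptors and take the AMPA peak at −70 millivolts. Block AMPA receptors, leave the stimulus alone, and take the NMDA peak at +50. Divide the second by the first, and confirm with AP5 in some cells. Look at the raw NMDA amplitude as well, because a doubled AMPA current also lowers the ratio. Remember that you are measuring function, which does not establish genotype.

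Next, put your boundary at the bottom of the range for controls of the same age and lineage, probably near 1. Divide the number of cells you need by the fraction affected. Twelve hypofunctional cells will cost about 24 recordings, and twelve nulls about 48. The evidence for those fractions is slim, so revise them after a pilot.

Now plot each outcome against the ratio, and analyze the two sides separately. Patch unlabeled neurogliaform cells in those slices too. If they and the escapers resemble wild type while low-ratio cells differ, the effect is probably cell autonomous, and you should aim at the interneurons. If all groups shift together, look to the network.

For current clamp, you need a proxy, checked in cells with both measurements. Try a spontaneous excitatory event rate above your control maximum, roughly 4 hertz. Having selected on that rate, you must never test it as an outcome.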